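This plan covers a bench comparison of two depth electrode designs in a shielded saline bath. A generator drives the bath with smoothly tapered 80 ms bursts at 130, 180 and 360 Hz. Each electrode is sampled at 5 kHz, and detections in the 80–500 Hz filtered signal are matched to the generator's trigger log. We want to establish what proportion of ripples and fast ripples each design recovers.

Frequency labels will come directly from the filtered signal. That choice would be unsafe in brain recordings, where brief gamma bursts below 80 Hz spread enough energy into the passband to be detected and mistaken for ripples. There, peaks must be measured on unfiltered data with a search extending below the filter edge. In this bath, however, the generator supplies every burst, and the slowest is 130 Hz. All three frequencies sit well inside the passband, so the filter cannot conceal a true peak.

We will proceed as follows.

1. Use identical filter and threshold settings for both designs.
2. Pair each logged burst with at most one overlapping detection. Tally unmatched detections as false positives.
3. Take the largest spectral peak between 80 and 500 Hz for each matched event.
4. Call peaks below 250 Hz ripples and the remainder fast ripples.
5. Divide correctly labeled detections by bursts delivered, for each frequency and design, and give binomial confidence intervals.

No wideband reclassification or gamma category is needed.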